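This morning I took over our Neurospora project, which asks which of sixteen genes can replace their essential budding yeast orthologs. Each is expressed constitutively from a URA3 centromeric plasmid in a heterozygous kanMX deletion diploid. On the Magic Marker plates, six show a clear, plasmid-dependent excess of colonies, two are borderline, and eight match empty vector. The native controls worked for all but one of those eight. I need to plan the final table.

The six can go in, but the other ten need tetrads. Plating may drop about a third of the genes that really work, possibly because feeble rescue disappears into background. A successful native control excuses none of them, since it only proves I can see strong rescue. The failed control may itself be a plating miss.

I'll book the microscope for twenty tetrads per construct, plus vector and native controls, and keep going until I have about fifteen wild-type spores with plasmid. They get a week on YPD before replica plating.

Vector should leave two survivors at most. I'm looking for third or fourth ones, pinpoints included, that are G418-resistant, Ura-positive, and 5-FOA-sensitive. Finding those repeatedly means complementation, which is partial if they stay smaller than the native-rescued colonies. Finding none means a negative, provided the native gene rescues and vector deletion spores die. Bad controls leave the gene unresolved.

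My expected miss rate is tentative, and not every lab sees it. I'll put the two assays in adjacent columns to check ours.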